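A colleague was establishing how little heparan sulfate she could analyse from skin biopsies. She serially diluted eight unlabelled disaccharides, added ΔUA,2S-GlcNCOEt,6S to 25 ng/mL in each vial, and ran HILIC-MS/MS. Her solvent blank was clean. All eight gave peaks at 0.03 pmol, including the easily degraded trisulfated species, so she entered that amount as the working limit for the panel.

That limit is unproven for ΔUA,2S-GlcNAc,6S. Its peak could come largely from the closely related internal standard, which the solvent blank lacked. Such background can make it the first analyte to become unmeasurable, however well the trisulfated species survives. She should inject replicate spike-only blanks and see whether any peak grows with the spike. If so, she should reduce the spike or change lots. She can then estimate each detection limit as 3.3s/slope, using the standard deviation of the blank area ratios and the calibration slope, and confirm it with low standards.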